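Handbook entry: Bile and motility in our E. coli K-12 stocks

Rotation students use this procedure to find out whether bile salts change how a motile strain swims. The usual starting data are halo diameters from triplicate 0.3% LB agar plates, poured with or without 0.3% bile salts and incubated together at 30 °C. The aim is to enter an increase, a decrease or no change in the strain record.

1. Record the initial result as spreading only. Bile salts can reduce agar firmness even at 0.1%, so a larger halo need not mean better swimmers.
2. Compare timed bead sinking in uninoculated plates at 30 °C. Evidence for softening is sparse, and our bile may behave differently.
3. If the gels differ, try bile plates with 3.0, 3.5, 4.0 and 4.5 g agar per litre. Select by firmness, because selecting by halo would erase real effects. Run adjacent concentrations in both media, since pores may still differ.
4. Grow treated and untreated broth cultures to mid-log, wash gently, and stab identical bile-free plates immediately. This keeps bile from altering the gel.
5. Read those plates early, and never enter "no change" from them alone. Washed cells may lose their response before a halo forms.
6. Base the entry chiefly on videos of unwashed cells in each broth, scoring motile fraction and path length per second. These capture ongoing exposure without any agar.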